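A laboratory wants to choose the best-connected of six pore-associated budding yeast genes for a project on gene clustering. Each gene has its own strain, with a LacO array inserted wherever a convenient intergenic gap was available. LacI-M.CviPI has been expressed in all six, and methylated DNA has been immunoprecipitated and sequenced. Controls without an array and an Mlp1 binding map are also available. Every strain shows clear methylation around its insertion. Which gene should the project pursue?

Most people would rank the genes by their number of distant partners and take the highest. That ranking may mostly reflect where the arrays landed. An array within about 3 kb of a pore attachment site can detect several-fold to over tenfold fewer distant contacts than one 6–9 kb away, probably because chromatin beside an anchor explores little space. Local methylation stays strong in both positions, so it gives no warning.

Make the positions comparable before ranking.

1. Measure from each array to the nearest Mlp1 peak, looking on both sides.
2. Rebuild strains as needed so that all arrays lie about 7–9 kb from their anchors, with no other peak closer. This step matters most. Avoid going much farther, because partners increasingly fall outside pore sites.
3. Use 256 repeats and about two hours of weak induction. Titrate the inducer for the greatest local methylation relative to the enzyme-expressing control without an array.
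4. Sequence the immunoprecipitated DNA and count reads per nucleosome-depleted region, since fixed bins dilute the signal.
5. Call gains over the control at log2 fold change above 0.7 and adjusted P below 0.05. Rank genes by calls beyond 30 kb or on other chromosomes, listing the anchor distance beside each total.
6. For the leading gene, compare the Mlp1-bound fraction of its partners with that of all nucleosome-depleted regions. Delete both MLP1 and MLP2, which should remove pore-dependent distant contacts while sparing local ones.
7. Confirm selected pairs by targeted 3C, as 4C, Hi-C and Micro-C usually miss them.

The 7–9 kb spacing is a working choice based on limited evidence, and local context may also affect counts. If the leading genes are close in rank, try a second suitably spaced insertion at each before committing the project to one.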